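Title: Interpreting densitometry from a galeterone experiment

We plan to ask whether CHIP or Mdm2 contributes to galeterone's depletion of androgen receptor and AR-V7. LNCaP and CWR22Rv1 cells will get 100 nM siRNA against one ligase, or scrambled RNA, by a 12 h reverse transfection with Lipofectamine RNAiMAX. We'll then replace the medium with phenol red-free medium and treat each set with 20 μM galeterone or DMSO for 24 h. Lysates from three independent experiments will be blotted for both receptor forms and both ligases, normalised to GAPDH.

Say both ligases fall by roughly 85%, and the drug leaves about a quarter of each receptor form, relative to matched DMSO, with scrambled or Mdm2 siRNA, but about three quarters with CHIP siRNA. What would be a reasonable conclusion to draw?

Suppose our conclusion turned out wrong, and let's work backwards. Could knockdown have shifted baseline receptor levels and faked a rescue? We compare each drug lane with its own siRNA-matched DMSO lane, so a simple shift divides out. It would have to saturate the degradation machinery or the blot to turn 25% remaining into 75%, and a change that large should be obvious in the DMSO lanes.

What our controls can't see is a sequence-specific off-target effect, which is possible at 100 nM. However, it would have to remove most of the drug response for both receptor forms. Loss of CHIP, a chaperone-associated ligase known to act on androgen receptor, is the likelier explanation. A second siRNA or siRNA-resistant CHIP would confirm it.

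We can reasonably conclude that CHIP contributes substantially to galeterone's depletion of full-length receptor and of AR-V7, the latter judged in CWR22Rv1, since knockdown cuts the loss from about 75% to 25%. Mdm2 shows no detectable contribution under these conditions, although its remaining 15% could suffice for a role. The residual depletion could reflect leftover CHIP or another route, and these blots don't establish direct ubiquitination by CHIP.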